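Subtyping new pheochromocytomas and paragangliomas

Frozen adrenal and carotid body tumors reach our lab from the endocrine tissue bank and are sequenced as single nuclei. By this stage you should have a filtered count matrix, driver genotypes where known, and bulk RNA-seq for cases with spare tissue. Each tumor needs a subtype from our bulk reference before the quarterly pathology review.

1. Select neoplastic nuclei by markers and inferred copy number. Exclude cortex, stroma, leukocytes and diploid sustentacular cells, which can draw a tumor toward references with similar normal content.
2. Sum the selected raw counts as the primary profile. This choice matters most. Although the reference is whole tissue, pooling everything does not reliably reproduce it, because sampling, nuclear recovery and RNA content differ.
3. Keep an all-nuclei sum and the neoplastic fraction, so that disagreements can be investigated.
4. Quantile-normalize to the log-scale reference. To remove platform effects, subtract each gene's mean departure from its genotype-specific reference expectation, estimated from genotyped tumors.
5. Take the reference's variable genes, impute gaps from about 15 cosine-nearest bulk samples, center and project. Keep the embedding fixed so that its labeled neighbors supply the call.
6. Favor the primary profile in conflicts, but withhold calls that change on resampling. Disregard a cortex-defined cluster, since it reflects contamination.
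7. Compare both profiles with matched bulk, because other groups' findings vary and this default needs local confirmation.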